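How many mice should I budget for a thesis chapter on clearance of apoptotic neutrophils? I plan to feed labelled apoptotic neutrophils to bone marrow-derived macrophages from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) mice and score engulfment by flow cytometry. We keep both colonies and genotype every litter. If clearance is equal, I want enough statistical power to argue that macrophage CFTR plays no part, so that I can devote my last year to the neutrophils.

No number of mice from that colony will support the argument, because its bone marrow-derived macrophages express CFTR. The human transgene intended for the intestine is transcribed in them at roughly the level of Cftr in wild-type macrophages, and they contain CFTR protein. Genotyping and mouse-specific RT-PCR still return a clean knockout. Equal clearance would tell you only that two CFTR-expressing populations behave alike.

Why would an intestinal promoter be active in a macrophage? The reason is unknown. The expression itself is established, and occurs in cultures from separate colonies of the strain. Your decision doesn't depend on the mechanism, since the presence of CFTR is enough to disqualify these cells as a deficient group.

I would organize the chapter like this:

1. Put your effort into obtaining donors without the rescue transgene. Try Cftr-null, F508del or G551D mice, and ask the supplier explicitly whether the line is gut-corrected. This gets rid of the confound, without promising a clearance defect.
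2. Run the engulfment assay on a handful of these donors and matched controls first. Complete knockouts are often lost early to intestinal obstruction, so avoid a timetable that depends on a large cohort.
3. Meanwhile, test your present macrophages after differentiation. Prepare DNase-treated RNA from knockout and wild type, run RT-PCR together using primers that pick up CFTR from either species, and sequence the bands. Include a control without reverse transcriptase to catch transgene DNA. When it is blank, human sequence in the knockout shows expression.
4. Present any results from the current colony as results from macrophages expressing human CFTR.

Budget for the small transgene-free experiment now, and use it to size the study that will decide your final year.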